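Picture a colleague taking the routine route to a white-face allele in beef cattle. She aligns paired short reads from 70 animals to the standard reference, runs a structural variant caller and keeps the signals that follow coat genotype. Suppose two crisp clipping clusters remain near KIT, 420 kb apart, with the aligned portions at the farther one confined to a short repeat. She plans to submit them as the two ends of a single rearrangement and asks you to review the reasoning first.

The reads at the farther cluster align only within a repeat, so nothing ties them securely to that address. At cattle KIT, one segment missing from the reference can produce clipping both where it really lies and at an intact site hundreds of kilobases away. A short repeat shared with the segment is the likely anchor. Her genotype filter cannot separate the two, because misplaced reads from a real allele follow the trait just as correctly placed ones do.

The essential revision is to sequence across both sites, including the one that looks more convincing.

1. She should extract high-molecular-weight DNA from homozygous carriers and homozygous non-carriers. PCR favours shorter alleles, so a heterozygote could yield only the ordinary product and hide an insertion.

2. She should place primers in cleanly aligned flanks around each cluster and run long-range PCR. A workable starting program has 10 touchdown cycles, annealing from 70°C and dropping 1°C each cycle, then 25 cycles at 60°C. A 13 kb product needs a 13-minute extension at 68°C.

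3. She should size the products on 1% agarose and sequence them with long reads. This separates a real breakpoint from a site that simply matches the reference.

4. She should correct the recovered consensus with her short reads, find its position by BLAST and insert it into the reference, adjusting the junctions until reads cross them without clipping.

5. She should remap all 70 animals and revisit both original positions. Giving the reads their true source should largely clear the discordant mapping at each.

Should a cluster persist, she can inspect long reads spanning it in a homozygous carrier. Agreement with the original reference from flank to flank means that site is intact.

My recommendation is to hold the 420 kb call, order primers for both sites and submit the structure that the amplicon sequences and remapping support.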